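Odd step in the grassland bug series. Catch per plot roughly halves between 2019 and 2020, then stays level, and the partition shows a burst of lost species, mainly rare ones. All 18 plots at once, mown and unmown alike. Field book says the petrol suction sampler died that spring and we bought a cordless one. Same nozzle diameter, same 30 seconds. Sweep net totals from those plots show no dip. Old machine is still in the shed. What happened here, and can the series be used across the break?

The cordless sampler almost certainly catches less. Nozzle size and time don't fix airspeed, and battery machines often pull less air. Halving the catch drops rare species first, creating false losses, and the steady sweep totals argue against a real crash.

The series is usable, ideally with a calibration:

- Get the old machine repaired, or borrow the same model. Compare nozzle airspeeds with nets fitted, including on a part-used battery, and check that the mesh matches.
- In your usual season, run both machines on adjacent, undisturbed patches in all 18 plots, on dry vegetation with one operator. Two or three pairs per plot is a sensible start. A catch ratio near two would account for the step.
- Estimate that ratio separately for major groups and for mown and unmown swards, since heavy bugs and those deep in the thatch may be missed most.

A multiplier corrects totals but cannot restore missed species. For the partition, randomly thin the earlier catches to the cordless capture rate, repeat a few hundred times and average. You can try this today by keeping each individual with probability 0.5 and seeing whether the excess losses disappear.

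If calibration proves impossible, analyse the two periods separately, leave out the 2019 to 2020 change, and use the sweep data to bridge the gap.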